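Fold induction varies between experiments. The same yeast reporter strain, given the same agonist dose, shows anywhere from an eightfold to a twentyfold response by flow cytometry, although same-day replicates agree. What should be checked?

Check the unstimulated values first. When basal fluorescence is close to autofluorescence, small shifts in that denominator produce large swings in fold induction. An induced signal of 2,000 is twentyfold over 100 but only eightfold over 250. Plot basal and induced medians separately for your past runs and see which one moves.

- If the baseline moves, suspect culture history or background subtraction. Cells recently out of saturation differ in size, autofluorescence and leftover reporter. Start from a fresh colony, keep cultures in log phase overnight, and treat at a fixed OD600 of about 0.2 to 0.4. Run a reporter-free strain every time.
- If the induced level moves, suspect the agonist or timing. Use single-use aliquots and fresh dilutions, with low-binding tubes for peptides. Keep cell density, temperature and medium pH constant. With alpha-factor, density matters especially in BAR1 strains, which degrade it. Stop samples at a fixed time with cycloheximide at about 100 µg/mL, and allow an hour for fluorophore maturation.
- If both move, check the cytometer and cell size. Use saved gains, consistent singlet gates and fluorescent beads each session, and confirm that neither population is at the detector's limits. A simple gain change should largely cancel in the ratio.
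- If the histograms show a varying fraction of nonresponders, suspect plasmid loss or unhealthy cells. Maintain selection or integrate the constructs, and add a viability dye.

The quickest direct test is to treat a log-phase culture and a freshly diluted saturated culture with both old and fresh agonist on one day. Include your usual dose and a saturating one, since a dose near the EC50 magnifies small changes in potency. Your same-day replicates probably share all of these variables, which is why they agree.

If the baseline is barely above the reporter-free strain, fold induction will remain noisy however careful you are. In that case, report induced minus basal signal as a percentage of a same-day maximal reference, using separate days as your replicates.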